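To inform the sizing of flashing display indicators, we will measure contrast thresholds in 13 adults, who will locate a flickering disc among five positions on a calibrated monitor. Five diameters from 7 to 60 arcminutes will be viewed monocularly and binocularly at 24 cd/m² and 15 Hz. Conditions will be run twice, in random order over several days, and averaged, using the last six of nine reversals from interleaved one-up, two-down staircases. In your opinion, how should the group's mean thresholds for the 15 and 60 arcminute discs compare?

The staircase responds to whether an observer can tell where the flicker occurred, and the one-up, two-down rule converges near 71% correct, well above the 20% guessing rate. Performance depends on how much modulated signal the visual system can pool. A 60 arcminute disc has sixteen times the area of a 15 arcminute disc and better stimulates the coarse-scale mechanisms sensitive to 15 Hz. Summation is only partial over this range, so thresholds should fall by much less than sixteenfold. A dependence on the fourth root to the square root of area gives roughly two- to fourfold, or 0.3 to 0.6 log units.

Noise from only two runs per condition could conceivably create or hide such a difference. If a single staircase has a rough error of 0.15 log units, averaging two runs in each of 13 observers leaves a measurement error of about 0.04 log units on the mean difference between sizes. Individual differences in summation would add a little. If size had no effect, the two means would usually lie within about 20 to 25% of each other, with no orderly trend across the five diameters. The expected effect is far larger, and random ordering keeps practice and daily variation from systematically favouring one size.

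A steady brightness difference could also reveal the disc's position without any flicker being seen. That would require its time-averaged luminance to differ visibly from the background, which is unlikely with small, symmetric modulations on a calibrated monitor.

The group's mean contrast threshold should therefore be clearly lower for the 60 arcminute disc, at roughly a half to a quarter of the 15 arcminute value, with the exact ratio depending on retinal position. This ordering should hold both monocularly and binocularly, with binocular thresholds somewhat lower overall. Under these conditions, the smaller indicator will need substantially more contrast to be located equally reliably.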